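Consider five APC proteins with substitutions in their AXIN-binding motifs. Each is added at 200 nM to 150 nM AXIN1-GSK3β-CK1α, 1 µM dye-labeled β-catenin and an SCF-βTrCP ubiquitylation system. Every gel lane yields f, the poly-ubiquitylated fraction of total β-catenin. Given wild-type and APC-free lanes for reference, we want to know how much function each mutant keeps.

β-catenin must be phosphorylated before it is ubiquitylated. In a simplified model with phosphorylation limiting, AXIN1 alone gives f₀ = 1 − exp(−kt), where k is the rate constant and t is time. APC multiplies the rate by a, giving f = 1 − exp(−akt).

Since f cannot exceed one, observed stimulation cannot exceed 1/f₀. Fully active kinases make kt large, so quite different values of a yield similar lanes. When kt is small, however, f₀ ≈ kt and f ≈ akt, and their ratio approaches a.

It follows that we should reduce k in every reaction being compared. Add roughly 5 µM CHIR-99021, start with 5 mM ATP and quench at 30 minutes. ATP competes with this inhibitor, so GSK3 is only slowed, and wild-type stimulation should expand to something like sixfold. Score each mutant as [f(mutant) − f₀]/[f(wild type) − f₀] over three independent experiments.

Too much inhibition sinks f₀ into noise, and the suggested dose is provisional. Titrate from 0 to 20 µM for the highest f(wild type)/f₀ with f₀ measurable and substrate unspent, repeating whenever ATP or kinase concentrations change.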